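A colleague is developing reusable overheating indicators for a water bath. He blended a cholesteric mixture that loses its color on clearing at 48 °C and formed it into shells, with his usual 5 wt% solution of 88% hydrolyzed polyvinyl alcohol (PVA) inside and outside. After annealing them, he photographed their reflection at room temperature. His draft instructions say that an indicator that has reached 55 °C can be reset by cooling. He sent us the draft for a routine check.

The reset is the weak step. Shells in this PVA can look sound throughout heating, then burst within seconds of returning from isotropic to cholesteric. Photographs of unheated shells cannot reveal that risk.

He should remake them with 5 wt% PVA of at least 98% hydrolysis in both aqueous phases, dissolving it at about 90–95 °C. Longer chains at 88% hydrolysis will not solve the problem. The new grade also largely or entirely removes the anchoring change just below clearing, which his indicator does not need.

He should also withdraw the promise of an easy reset. Surviving shells return with an irregular fan texture that reorganizes very slowly, so an indicator requiring uniform reflection is effectively a single-use device.

The evidence for survival is qualitative, covers one family of short-pitch mixtures, and does not establish repeated cycling. He should therefore take a small sample through his whole program, approaching clearing at about 0.3 K/min, filming from before cooling starts, and counting intact shells before and after every cycle.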